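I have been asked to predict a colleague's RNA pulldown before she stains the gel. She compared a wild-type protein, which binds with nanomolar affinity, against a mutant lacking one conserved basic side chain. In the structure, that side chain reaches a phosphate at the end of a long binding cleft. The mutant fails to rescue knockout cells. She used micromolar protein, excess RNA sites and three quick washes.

My impulse is to write "faint band", but failed rescue could just as well reflect a lost protein partner. I should count what still holds the RNA, and that is nearly the entire cleft.

Next I compare her concentrations with Kd. The bound fraction equals free sites divided by the sum of free sites and Kd. If free sites are a hundred times Kd, about 99% binds. Weakening affinity tenfold still leaves over 90%, a difference I could hardly see by staining.

Could washing separate them? Without rebinding, retention is exp(−koff × t), for dissociation rate koff and total wash time t. If wild type retains 90%, a mutant leaving twice as fast retains 81%. A faint band needs a much bigger acceleration, and I see no buried contact, base recognition or folding problem to justify one.

I will write "near wild type, perhaps slightly reduced". Reports on such mutants are mixed, so this needs checking. We should normalize each band to input, then run a gel shift titration with trace RNA, because matching bands cannot establish matching affinities.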